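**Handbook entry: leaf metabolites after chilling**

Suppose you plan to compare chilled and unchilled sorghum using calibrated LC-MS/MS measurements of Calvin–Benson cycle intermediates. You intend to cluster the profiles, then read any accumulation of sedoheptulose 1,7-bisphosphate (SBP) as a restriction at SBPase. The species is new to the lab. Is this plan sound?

1. Treat the SBPase reading as a risk. In cassava and maize, much measured SBP can remain unlabelled in ¹³CO₂, so calibrated totals can exaggerate the active pool. Sorghum might behave similarly.
2. Cluster with and without SBP. Keep findings common to both, since these do not depend on it.
3. Before claiming a restriction, label chilled and unchilled leaves with ¹³CO₂, because any excess need not cancel between them.
4. Accept totals if SBP labels like neighbouring intermediates, and otherwise omit it. Without labelling, report the restriction as unvalidated.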